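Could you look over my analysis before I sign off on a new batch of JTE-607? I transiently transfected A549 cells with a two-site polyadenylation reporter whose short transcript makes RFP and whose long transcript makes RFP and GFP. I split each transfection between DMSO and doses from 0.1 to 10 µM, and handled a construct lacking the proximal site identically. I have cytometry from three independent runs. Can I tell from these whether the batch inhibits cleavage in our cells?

Yes, your existing experiment can answer that. Transient reporters become unreliable when the aim is to compare processing between cell lines, because they can hide differences that show up after genomic integration. Your treated and untreated wells all come from the same A549 transfections. Detecting inhibition within one line is a suitable use of the plasmid assay, so there is no need to make stable pools.

Start by finding the median log2(RFP/GFP) among viable RFP-positive singlets in each well. At every dose, subtract the value for the construct lacking the proximal site, which accounts for drug effects on the colours that are unrelated to site choice. Next, subtract the corrected DMSO value from that run. Plot the result against log concentration, with the three runs as replicates.

An active batch should push the score downward as the dose rises, because more transcripts pass the proximal site and include GFP. Look at viability at the top dose before interpreting that point. If the decline repeats across runs, report that the batch inhibits cleavage in A549.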